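A figure that is right for a mixture can be wrong for something inside it, because the unremarkable members dilute the exceptional ones. Canada's FRAX fracture calculator, for example, puts everyone with a previous fracture in one category. Those with several old fractures get lost in the crowd, and their risk of another major break is about 30% above its prediction.

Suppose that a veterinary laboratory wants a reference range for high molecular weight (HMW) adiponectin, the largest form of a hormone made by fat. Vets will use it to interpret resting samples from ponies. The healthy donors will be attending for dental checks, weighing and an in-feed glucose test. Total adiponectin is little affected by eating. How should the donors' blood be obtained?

Once again, what is known about the mixture may fail for one member. Total adiponectin is the broad category, and HMW the subgroup within it. If sugar pushes that subgroup up, a range built from post-test blood will sit too high, and healthy resting ponies will be labelled deficient.

As it happens, the test does raise HMW adiponectin, often by a fifth to a half in two hours, without visibly shifting the total. The reason is unknown. Fracture estimates can be repaired with a multiplier, but these values cannot, because the rise varies widely and roughly one animal in three has none. The laboratory should have hay and concentrates withheld for at least three hours, collect blood just before the glucose is offered, and admit no post-test sample to its range.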